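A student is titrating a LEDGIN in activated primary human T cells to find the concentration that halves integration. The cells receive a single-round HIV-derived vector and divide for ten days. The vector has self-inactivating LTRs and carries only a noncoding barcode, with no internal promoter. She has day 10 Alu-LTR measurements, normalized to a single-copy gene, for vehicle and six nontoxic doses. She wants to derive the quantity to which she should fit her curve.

Write late copies per cell as L(d) = A(d) × R(d), where A is initial integration at dose d and R is subsequent retention. Then L(d)/L(0) = [A(d)/A(0)] × [R(d)/R(0)].

The last factor distorts the curve when cells expressing a provirus are outgrown and the drug spares them by silencing it. That situation calls for an early harvest. This vector, however, has no active promoter, so there is no expression to penalize or silence. Retention should match across doses and cancel. She should fit L(d)/L(0) from day 10 as usual and read off the concentration giving 0.5.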